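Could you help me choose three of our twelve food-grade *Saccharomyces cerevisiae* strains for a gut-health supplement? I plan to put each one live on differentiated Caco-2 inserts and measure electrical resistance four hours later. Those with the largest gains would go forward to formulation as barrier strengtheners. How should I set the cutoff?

Don't select on that gain. Live yeast raise Caco-2 resistance for about six hours, and even high-dose *Candida albicans* does so while opening junctions.

Instead, add 1 mg/mL Lucifer Yellow apically and track basal fluorescence for at least seven hours. Divide each strain's fluorescence increase by that of yeast-free inserts and multiply by 100. Because leakage appears late, also stain ZO-1 at two hours. Drop strains that open gaps or score reliably above 100, and shortlist the rest by lowest flux.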